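Is an untreated sample necessarily a normal one? Geneticists put a fungal gene under a repressible promoter, then compare cultures with and without repressor. Yet the engineering alone can impair the strain, so repression reveals only the remaining damage. In general, preparation that mimics a treatment makes the treatment look small.

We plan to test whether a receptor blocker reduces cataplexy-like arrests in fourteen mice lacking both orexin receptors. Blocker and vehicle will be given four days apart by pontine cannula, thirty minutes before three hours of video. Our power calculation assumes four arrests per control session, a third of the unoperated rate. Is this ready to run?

Here too, the baseline is heavily prepared and may already show the intended change.

| Fungus | Mouse |
|---|---|
| Wild-type parent | Before surgery |
| Engineered, without repressor | Implanted, given vehicle |
| Repressor added | Blocker added |
| Gene's role understated | Suppression missed |

The plan is not ready. Pontine cannulation plus vehicle lowers arrests by about 95%, probably through stress, while intraperitoneal saline barely changes them. Evidence is sparse, but assume 0.6 arrests per session. That can expose a large rise, whereas detecting a halving requires about 82 mice.

- Check the design at 2%, 5% and 10% of the unoperated rate.
- Count pilot arrests before surgery, after recovery and after vehicle.
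- Try remote infusion or habituation, both unproven, and proceed only if measured vehicle counts justify fourteen mice.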